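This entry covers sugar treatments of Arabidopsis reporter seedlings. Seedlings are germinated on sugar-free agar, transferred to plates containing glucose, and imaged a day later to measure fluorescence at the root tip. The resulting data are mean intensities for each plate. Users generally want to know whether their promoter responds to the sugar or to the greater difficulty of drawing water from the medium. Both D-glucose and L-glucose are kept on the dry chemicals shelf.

Pour equimolar sorbitol plates with your first batch, and never rely on L-glucose as the sole osmotic control. It shares the reactivity of D-glucose and can mimic it, making a sugar response look like water stress.

1. Prepare unsupplemented (W), sorbitol (S), L-glucose (L) and D-glucose (D) plates together, with solutes at one molarity. Sorbitol probes osmolarity, while L-glucose probes the need for metabolism.
2. Transfer and image all groups in parallel so that batch differences cannot pass for treatment effects.
3. Estimate S − W, L − S and D − L with confidence intervals. Provided effects add, these separate the osmotic, shared nonosmotic and D-specific contributions.
4. Test both glucoses against sorbitol, because a nonsignificant sorbitol response alone is weak evidence.
5. Attribute the change to osmolarity only when all three solutes behave alike. Agreement between the two glucoses could equally reflect the sugar itself.
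6. Add an unrelated osmolyte if sorbitol is unclear, since its osmotic equivalence is assumed.
7. Repeat this for each reporter, because evidence of L-glucose activity is sparse and may not carry over to roots.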